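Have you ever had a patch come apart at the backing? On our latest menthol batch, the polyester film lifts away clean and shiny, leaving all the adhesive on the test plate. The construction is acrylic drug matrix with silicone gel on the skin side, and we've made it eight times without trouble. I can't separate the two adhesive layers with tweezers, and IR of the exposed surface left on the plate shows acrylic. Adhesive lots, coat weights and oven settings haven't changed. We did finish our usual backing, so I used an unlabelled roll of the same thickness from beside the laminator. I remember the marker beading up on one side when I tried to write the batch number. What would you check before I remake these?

My best bet is that the unlabelled roll is release liner, and you put the acrylic against its release face. Beading ink suggests a silicone or fluorosilicone coating, and the clean film and exposed acrylic place the failure at the backing. The bond between your two adhesives seems sound.

Before remaking anything, press ordinary acrylic tape onto both sides of the mystery film, and onto an offcut of the old backing if you have one. Try the marker too, including on the face that lifted from a failed patch. That should separate the possibilities:

- If the tape lifts almost effortlessly from the beading side, and that side faced the adhesive, it is release coated. Replace it with your usual backing, since wiping or corona treatment won't reliably rescue it.
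- If tape grips both sides, you may have plain polyester where the original was treated or primed. Check the old specification and compare with dyne pens. Untreated polyester is usually in the low 40s mN/m, freshly corona-treated film is above 50, and release coatings are below 30. Corona treatment just before lamination should help plain film.
- If a fresh patch also fails on the proper backing, check the menthol weighing and residual solvent. This is much less likely, because an oversoftened matrix usually strings and leaves residue on both surfaces.

You can also compare both faces by ATR-IR, although a thin release coating can be hard to see against the polyester bands.

I would reorder the original backing and make one small laminate first, peeling it after 24 hours at your normal settings. If you can't wait, use another identified medical polyester backing and run the same check. The reverse of the mystery roll might bond, but it can carry transferred silicone, so I wouldn't use it for samples that matter.

Label and quarantine that roll, and clean the laminator rollers. Keep the trial laminate pouched while it rests so that it doesn't lose menthol.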